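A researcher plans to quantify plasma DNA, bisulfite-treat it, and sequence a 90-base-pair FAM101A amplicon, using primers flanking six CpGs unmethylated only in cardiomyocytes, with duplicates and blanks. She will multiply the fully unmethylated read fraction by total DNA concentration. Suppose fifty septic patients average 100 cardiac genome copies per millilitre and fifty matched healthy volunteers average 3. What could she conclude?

I'll put rough numbers on this first. Healthy plasma holds around 1,000 to 2,000 genome copies per millilitre, so 3 cardiac copies is about 0.2%. After bisulfite losses, a few millilitres would supply only a handful of cardiac templates at most, whereas 100 copies per millilitre should supply dozens. The healthy value is therefore near the sampling floor, which makes the exact ratio uncertain but doesn't erase the difference.

My main concern is that sepsis raises total DNA, largely from leukocytes, and multiplying a fixed false-positive fraction by a larger total would manufacture cardiac copies. To explain everything, nearly all the healthy signal would have to be background and total DNA would have to rise about thirtyfold. A rise of several-fold to tenfold is more typical, although severe cases go higher. Requiring all six CpGs to be unmethylated also suppresses chemical error: even with 3% inappropriate conversion per site, six independent errors would occur in roughly one molecule per billion. Given the stated cardiomyocyte specificity, background is unlikely to account for 100 copies. Extra leukocyte DNA otherwise lowers the fraction and raises the total together, so it cancels in her calculation.

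Could slower clearance do it? Plasma DNA normally has a half-life of roughly minutes to a couple of hours, and liver or kidney dysfunction could lengthen that. It may contribute, but an average thirtyfold slowing across the group is implausible.

She could conclude that these septic patients have substantially more circulating cardiomyocyte DNA on average, most likely reflecting increased cardiomyocyte injury and death. She should look at the individual values and their unmethylated fractions before saying how many patients are affected, since a few can dominate a mean. The result doesn't by itself establish how much myocardium was lost, why it died, or whether cardiac function is impaired.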